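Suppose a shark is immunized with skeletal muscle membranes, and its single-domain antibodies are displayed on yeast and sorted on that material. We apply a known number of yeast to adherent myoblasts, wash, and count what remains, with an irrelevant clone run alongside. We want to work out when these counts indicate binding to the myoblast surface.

Let fractions c and m recognize cells and extracellular matrix. The immunogen contains both, so m may exceed c. With capture efficiency k and background b, monolayers, which deposit matrix, return roughly k(c + m) + b. The irrelevant clone measures only b.

Decellularized myoblast matrix returns roughly km + b, whereas collagen captures only part of m. Monolayer recovery divided by matrix recovery therefore far exceeds one when c dominates, assuming similar efficiencies.

Since every direct pan also propagates m, subtract on myoblast matrix from the first round onward, transfer the unbound yeast to cells, and follow that ratio.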